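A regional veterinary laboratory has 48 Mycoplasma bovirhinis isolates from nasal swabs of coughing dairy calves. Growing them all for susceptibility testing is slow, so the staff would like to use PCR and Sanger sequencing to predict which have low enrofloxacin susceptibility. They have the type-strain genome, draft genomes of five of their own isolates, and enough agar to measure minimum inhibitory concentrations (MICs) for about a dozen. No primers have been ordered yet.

**Question 1. Which genes must the assay cover, and how are they found?**

It must cover gyrA, parC and parC′, a homolog whose protein is only about three-quarters identical to ParC. Most surveyed Japanese isolates carry parC′, usually alongside parC, and the important Ser80 substitution often lies only there. Type-strain parC primers then give a clean wild-type read, potentially hiding about half the mutants.

Search the field genomes with ParC using tblastn and genetic code 4. Keep divergent hits, distinguish them from GyrA, and expect at least 95% identity within each ParC type. If parC′ is missing, sequence the genome of a high-MIC isolate whose parC is wild type or will not amplify.

**Question 2. How should the reactions be set up?**

Design three separate primer pairs giving 450–550 bp products that span GyrA codons 70–90 or ParC codons 67–87, in Escherichia coli numbering. These stretches are conserved, so place primer 3′ ends at flanking differences between homologs. Confirm specificity by sequencing products from an isolate carrying both.

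Run all three reactions on cloned cultures of every isolate, because mixtures can combine different strains' mutations and parC′ primers can amplify M. verecundum. One absent homolog is plausible with working controls, but failure of both invalidates the test.

**Question 3. How are the results interpreted and checked?**

Predict low susceptibility when a GyrA Ser83 substitution accompanies a Ser80 substitution in either homolog. GyrA alone discriminates poorly. Predict higher susceptibility only when every ParC homolog present is wild type, and measure MICs for other combinations.

Also measure MICs for some parC′-only mutants and some isolates predicted susceptible. Expect slight overlap around 2–4 µg/mL, and investigate unexplained high values for a missed copy. This check matters because the role of parC′ rests on association in one country. The calls predict MIC groups rather than cure, and clinical breakpoints are not established.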